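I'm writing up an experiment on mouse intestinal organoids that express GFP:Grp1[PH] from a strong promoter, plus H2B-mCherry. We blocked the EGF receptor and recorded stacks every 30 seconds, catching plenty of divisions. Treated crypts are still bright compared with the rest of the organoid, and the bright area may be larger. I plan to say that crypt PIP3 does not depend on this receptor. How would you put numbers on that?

You could end up reporting unchanged or increased PIP3 when it actually fell. When plentiful, this reporter can keep or widen its polar pattern in fly embryos lacking the receptor Torso. It may settle on other lipids as PIP3 becomes scarce. That explanation is speculative, and organoids may behave differently, but crypt brightness alone cannot support your claim.

Work cell by cell instead. Outline dividing cells and their nuclei in 3D. Shrink each outline and exclude the nucleus to sample cytoplasm. Use the shell between expanded and shrunken outlines as membrane, retaining pixels above 105% of the perinuclear mean. Divide raw membrane mean by raw cytoplasmic mean, line the traces up at metaphase, and average within each organoid.

Show the full traces, including the five minutes before metaphase, since mixing stages can bury a brief difference. Pick the comparison time from separate pilot organoids, then run a Mann–Whitney test with organoids as replicates. Finally, see whether the answer survives other thresholds and weaker expression, and make sure a plain membrane marker doesn't change in parallel.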